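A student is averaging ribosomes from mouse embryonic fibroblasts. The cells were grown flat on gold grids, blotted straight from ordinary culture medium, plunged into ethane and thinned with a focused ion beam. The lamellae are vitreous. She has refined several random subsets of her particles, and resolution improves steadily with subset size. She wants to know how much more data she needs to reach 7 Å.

Particles in a tomogram are aligned by the contrast between protein and solvent. Alignment errors and other blurring reduce signal amplitude at resolution d by exp(−B/(4d²)), where B summarizes data quality. Signal power therefore falls as exp(−B/(2d²)).

Averaging N particles divides noise power by N. At the resolution limit, N × exp(−B/(2d²)) equals a fixed threshold. Taking logarithms gives

1/d² = (2/B) ln N + constant.

Cryoprotectant weakens contrast and so can raise B. That cost is avoidable when small cells inherit a larger specimen's recipe. Isolated 6/8-cell mouse blastomeres, for example, need only 2.33% each of DMSO and ethylene glycol, about a third of the whole-embryo dose. There, one should find the lowest reliably vitreous dose before collecting more.

These fibroblasts vitrified in ordinary medium, so there is no cryoprotectant to reduce, and the usual extrapolation applies. She should plot 1/d² against ln N and take B = 2/slope. From her current count N₀ and resolution d₀ in ångströms, she needs

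N = N₀ exp[(B/2)(1/49 − 1/d₀²)].

She can collect the balance with her preparation unchanged.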